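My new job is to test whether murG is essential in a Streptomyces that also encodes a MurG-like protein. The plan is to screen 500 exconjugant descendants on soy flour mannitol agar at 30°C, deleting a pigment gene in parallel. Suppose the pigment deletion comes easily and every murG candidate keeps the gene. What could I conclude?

I would be inferring that a mutant can't live from a failure to make it under one condition. Yet arising and persisting can have different requirements, and an empty screen doesn't say which went unmet. My pigment control shows that the genetics works, but its cells never lose a wall enzyme. Calling murG essential could bury a functional backup.

In Kitasatospora viridifaciens, murG deletions aren't recovered on maltose-yeast extract agar, yet thrive there after selection on high-sucrose L-phase medium (LPMA). With the cause unknown, I can only suspect the same here.

I'd report "not recovered on this agar" and repeat on LPMA, with 20% sucrose, through both crossovers. Any clone free of murG by sensitive PCR would go promptly back to routine agar, where hyphal growth would show that it can live without the gene.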